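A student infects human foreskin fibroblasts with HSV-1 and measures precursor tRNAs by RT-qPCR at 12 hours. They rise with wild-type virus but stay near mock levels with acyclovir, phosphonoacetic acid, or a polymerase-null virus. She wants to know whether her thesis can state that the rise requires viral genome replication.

**Do three agreeing blocks settle it?**

No. All three leave fewer templates and much less viral RNA, which might itself explain the loss.

**What should she add?**

She should test an ICP4 mutant, which transcribes abundantly without replicating. For every condition, she should add spike-ins to equal total RNA before ribosomal depletion, sequence, and compare viral reads per million spike-in reads.

**Which result decides it?**

Induction by that mutant, with qPCR confirming no genome amplification, shows replication is not strictly required. Failure remains ambiguous unless its viral RNA reaches the level of inducing infections.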